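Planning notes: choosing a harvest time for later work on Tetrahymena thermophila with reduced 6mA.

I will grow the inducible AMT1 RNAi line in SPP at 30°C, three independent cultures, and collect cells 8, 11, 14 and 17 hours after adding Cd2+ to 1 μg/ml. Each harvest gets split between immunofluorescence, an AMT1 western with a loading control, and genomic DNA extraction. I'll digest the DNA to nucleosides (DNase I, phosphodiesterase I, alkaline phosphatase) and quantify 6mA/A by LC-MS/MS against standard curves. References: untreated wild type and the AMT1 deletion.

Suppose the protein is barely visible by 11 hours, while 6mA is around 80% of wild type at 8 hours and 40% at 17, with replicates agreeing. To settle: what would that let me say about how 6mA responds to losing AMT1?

Nucleoside LC-MS/MS reports an average over all the DNA supplied, so it relies on that DNA belonging to the organism and on the modification exceeding background. Tetrahymena suits it well. SPP cultures are axenic, the macronucleus supplies most of the DNA, and 6mA makes up very roughly 0.5 to 1% of adenines. Bacterial DNA in digestion enzymes can overwhelm the trace signal in mammals but should be negligible here, while methylated adenosine from RNA has a different mass.

Cadmium deserves consideration because the wild-type reference is untreated. To explain the result, however, it would have to remove over half of an abundant mark. About 1 μg/ml is a routine, tolerated induction dose in rich SPP, which binds much of the metal. Any modest slowing of growth would tend to delay dilution of existing 6mA. A cadmium-treated wild type would check this cheaply, but a comparable fall is unlikely.

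The result would therefore show that 6mA declines progressively after AMT1 knockdown and lags behind loss of the protein, supporting a requirement for AMT1 in maintaining normal levels. The lag fits dilution of existing marks by replication, with some residual methylation, although these data would neither establish that mechanism nor demonstrate active removal. Of the times tested, 17 hours is the best harvest for reduced 6mA, at about 60% below wild type. It need not be the minimum, and the deletion strain will indicate how much further the level could fall.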